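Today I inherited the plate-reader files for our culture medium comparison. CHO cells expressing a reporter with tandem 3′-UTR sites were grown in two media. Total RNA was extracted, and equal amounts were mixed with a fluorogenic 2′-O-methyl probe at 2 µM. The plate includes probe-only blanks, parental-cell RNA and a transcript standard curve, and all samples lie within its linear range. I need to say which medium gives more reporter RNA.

Beacons bound to 3′-UTR repeats can push up mRNA and protein when living cells carry them at high doses. Here, though, the probe went into extracted RNA, where nothing is being expressed, so 2 µM cannot have increased the amount of transcript. I can proceed with the standard analysis. I will subtract the blanks, confirm that parental RNA reads near background, and convert fluorescence to amounts using the curve. Then I will compare the media across independent cultures, reporting reporter transcript per microgram of total RNA.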